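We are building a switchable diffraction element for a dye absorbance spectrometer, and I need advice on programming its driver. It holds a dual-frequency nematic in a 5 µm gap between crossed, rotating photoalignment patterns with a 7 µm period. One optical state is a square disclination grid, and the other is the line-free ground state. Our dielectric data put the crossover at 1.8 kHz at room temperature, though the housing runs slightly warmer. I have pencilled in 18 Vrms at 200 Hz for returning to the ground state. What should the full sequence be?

Put a downward frequency sweep ahead of your low-frequency step. Driving at 200 Hz raises the bulk director, but an energy barrier separates your two textures, and pieces of grid can reappear once the field is gone. Extra voltage is no dependable remedy. Near the crossover, strong director fluctuations disrupt the lines themselves.

1. Measure the crossover at the housing temperature, either dielectrically or by finding where the field's aligning effect reverses. Warmth raises it.
2. Start above it at about 8 Vrms and sweep down at constant amplitude. Try 5 kHz to 1 kHz, provided that this brackets the measured value and its drift.
3. Take tens of seconds initially, watching under a microscope for fluctuations and line breakup. If lines persist, go more slowly or raise the voltage a little. Your fairly thick cell may need this tuning.
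4. Hold at 200 Hz until the element is mostly vertically aligned and free of lines, then switch off. Use no more drive than necessary, because heating scales roughly as frequency times voltage squared and moves the crossover.
5. Let it relax, then inspect with and without polarizers, since crossed polarizers can conceal fine lines. Occasional boundaries between shifted domains are tolerable, whereas periodic patches mean failed erasure.
6. To rewrite the square grid, apply low frequency and then immediately jump well above crossover at roughly 14 to 20 Vrms. High frequency applied straight to the line-free state gives a diagonal network instead.

This procedure rests on qualitative microscopy, with no established failure rate or best sweep speed, so repeat the whole cycle at operating temperature before fixing the timing. It works only while the line-free texture has the lowest free energy. If a line always stays in one place, examine the photoalignment there, because no sweep removes a line required by an anchoring defect.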